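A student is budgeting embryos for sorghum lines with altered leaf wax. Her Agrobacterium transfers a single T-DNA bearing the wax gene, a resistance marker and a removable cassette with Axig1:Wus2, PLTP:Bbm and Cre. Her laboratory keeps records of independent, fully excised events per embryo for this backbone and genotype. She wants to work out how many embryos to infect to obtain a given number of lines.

An event requires a cell to integrate the trait, receive enough WUS, regenerate and lose the morphogenes. The yield per embryo, r, reflects all four steps, so N embryos give about Nr events.

If a separate culture supplied Wus2, the second step would depend on neighbouring cells. Weak Axig1 could then push r towards zero, and strong PLTP would be needed.

Her single T-DNA puts Wus2 inside the trait-bearing cell, so her recorded r is a fair starting estimate. She should keep Axig1 and, for E events, infect N = E/r embryos, plus a margin for batch variation.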